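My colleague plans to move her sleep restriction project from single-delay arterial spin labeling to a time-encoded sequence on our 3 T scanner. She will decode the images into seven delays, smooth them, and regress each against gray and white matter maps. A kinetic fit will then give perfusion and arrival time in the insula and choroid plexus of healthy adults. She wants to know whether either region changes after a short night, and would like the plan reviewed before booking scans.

The acquisition can stay, but the regression needs cerebrospinal fluid (CSF) as a third compartment. Both regions border fluid, and her model credits any signal there to tissue, however the delays were encoded. Adding CSF lowers estimates beside sulci and ventricles, with shifts of roughly 10% in cortex and 30% in the plexus. Labeled water does reach CSF. It likely explains part of the plexus shift, and arteries crossing the fluid likely contribute too. Displacement of tissue signal by blur or segmentation error is an untested alternative, under which the term would remove real perfusion.

I recommend these steps.

1. Bring the gray matter, white matter and CSF fractions into perfusion space, counting plexus as gray matter.

2. At every decoded delay, solve ΔM = pGM·mGM + pWM·mWM + pCSF·mCSF by least squares over a 5 × 5 in-plane kernel. ΔM is the difference signal, p the fractions, and m the compartment signals.

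3. Keep the term at all seven delays, although it can add noise when labeling and delay are both 1.5 s or less. Use two tissues only where the whole kernel holds almost no CSF, since the term is unstable there.

4. Pass mGM to the kinetic fit. Do not read mCSF as blood–CSF exchange, because it peaks far too early. Isolating CSF takes a longer scan with echo times of about 1.3–1.8 s.

5. Repeat the sleep comparison without the term. If the conclusion changes, keep the term, check segmentation, match the maps' blur to the images, and report both fits. The gap cannot identify the cause or the better fit. If the conclusion holds, report the three-compartment result, remembering that both fits could share segmentation or arterial errors.

The gain in accuracy is established in simplified simulations without arterial signal. The change costs no scan time, so she should make it and book the sessions.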